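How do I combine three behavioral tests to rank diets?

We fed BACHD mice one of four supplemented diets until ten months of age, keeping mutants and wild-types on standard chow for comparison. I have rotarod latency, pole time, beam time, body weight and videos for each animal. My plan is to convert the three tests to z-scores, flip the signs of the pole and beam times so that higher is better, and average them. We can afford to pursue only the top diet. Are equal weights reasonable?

**Best answer:** The signs matter much more than the weights. Flipping those times assumes that quicker means healthier. Yet from 2 to 12 months, BACHD mice can finish both tasks ahead of wild-types while slipping more and falling off the rotarod earlier. Young N171-82Q mice can also be impaired and quick. Your average could cancel real deficits or put a harmful diet first.

1. Plot your two standard-chow groups for each task and sex. Published directions conflict and depend on model and age, so let your own controls establish the gap.
2. Score beam slips, pole slides and falls blind to diet.
3. Rank mainly on slips and rotarod latency. Wherever there is a clear genotype gap, calculate the fraction rescued as (supplemented mutant mean − chow mutant mean)/(wild-type mean − chow mutant mean), with a confidence interval.
4. Use completion times as supporting evidence. Slowing toward wild-type values with fewer errors can be a benefit.
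5. Since diets can change body size, repeat the comparison using mutants within two standard deviations of mean wild-type weight.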